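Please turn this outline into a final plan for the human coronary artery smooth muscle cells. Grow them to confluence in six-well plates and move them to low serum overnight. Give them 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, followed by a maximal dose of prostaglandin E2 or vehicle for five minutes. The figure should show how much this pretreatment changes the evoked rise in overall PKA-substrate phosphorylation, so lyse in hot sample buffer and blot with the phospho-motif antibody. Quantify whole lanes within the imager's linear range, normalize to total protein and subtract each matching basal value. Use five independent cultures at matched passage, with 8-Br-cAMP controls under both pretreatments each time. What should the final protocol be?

Rp-8-CPT-cAMPS competes with cAMP, so a maximal dose of prostaglandin E2 could partly overcome it. That would matter if I meant to call any surviving signal PKA-independent, but my figure asks only how much the pretreatment changes the rise, and partial inhibition is a valid answer. Likewise, at 1 mM the analog may affect phosphodiesterases or other targets. I cannot exclude that, but those actions are part of the pretreatment effect I am measuring.

A shift in resting phosphorylation could masquerade as an altered response, except that each pretreatment has its own basal well. The motif antibody will probably recognize some substrates of related kinases, but bands that do not respond drop out on subtraction. They may cost me some precision, which pairing within five cultures should help offset. Dephosphorylation during harvest is unlikely to matter with direct hot lysis, and the 8-Br-cAMP wells show whether the pretreatment also affects a response that bypasses the receptor. I see no convincing reason to add anything.

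I will run the outline as written. Each of five independent, passage-matched cultures gets one six-well plate, grown to confluence and moved to low serum overnight. Three wells receive 1 mM Rp-8-CPT-cAMPS and three receive vehicle for 30 minutes. With the pretreatment still present, one well in each set gets vehicle and one gets prostaglandin E2 for five minutes, while the third serves as the 8-Br-cAMP control. I will aspirate, lyse immediately in hot sample buffer and run each culture's six samples on one blot. After quantifying whole lanes within the linear range and normalizing to total protein, I will subtract each matching basal value. The figure will show the five pairs of evoked rises, with their mean difference and its 95% confidence interval.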